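Have you ever wondered whether a switch does more than switch? Microbiologists use sugar to turn on a replacement gene in a bacterial mutant. When the defect lies in sugar metabolism, the inducer can sometimes correct the trait unaided, and the gene receives undeserved credit.

Botanists use estradiol to turn on transgenes in stressed Arabidopsis. By an unknown route, it can lower stress markers even where there is no construct to activate. Both groups are misled if their only control is to leave the chemical out, since its other effects leave with it. That brings me to your plan.

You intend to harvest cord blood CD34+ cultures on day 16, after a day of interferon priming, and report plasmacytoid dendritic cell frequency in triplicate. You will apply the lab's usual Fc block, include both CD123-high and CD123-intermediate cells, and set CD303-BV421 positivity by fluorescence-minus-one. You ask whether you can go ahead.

Your control is also a simple omission, so every consequence of adding the reagent will look like the intended one. Just as those inducers do more than induce, an antibody can do more than recognize, and your frequency could be severalfold too high. Much of the CD303 staining on intermediate cells can be nonspecific, probably through the Fc receptor CD64, and ordinary blocking can fail to shift it.

Please split one sample first among no block, our block, human IgG, TruStain FcX, and IgG with FcX. Begin at 2.5 µL of each in 50 µL, and titrate the IgG. Give them 15 minutes at room temperature, then add antibodies without washing. The combination should strip nearly all the intermediate signal and leave CD123-high staining intact. Base your frequency on the CD123-high cells that remain positive.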